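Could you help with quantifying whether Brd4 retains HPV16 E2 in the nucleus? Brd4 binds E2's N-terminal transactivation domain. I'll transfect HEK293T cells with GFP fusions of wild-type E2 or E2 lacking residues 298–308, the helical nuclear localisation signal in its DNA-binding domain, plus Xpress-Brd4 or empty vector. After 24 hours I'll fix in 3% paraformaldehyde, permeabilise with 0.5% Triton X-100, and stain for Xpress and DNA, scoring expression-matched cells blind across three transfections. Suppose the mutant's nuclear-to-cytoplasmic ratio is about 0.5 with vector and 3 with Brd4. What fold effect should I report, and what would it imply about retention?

A newly made mutant GFP-E2 molecule is about 70 kDa, or twice that as a dimer, and without its localisation signal it enters the nucleus inefficiently. Over 24 hours it nevertheless has opportunities, through residual import and when the envelope opens at mitosis. The ratio of 0.5 suggests that some gets in. Once there, it can bind chromatin-associated Brd4 and stay. Fixation precedes Triton, so selective extraction is unlikely to create the difference.

The deletion could conceivably misfold E2 and abolish Brd4 binding. However, it lies in the DNA-binding domain, which is separated by a flexible hinge from the domain that binds Brd4. A mutant unable to bind should also stay cytoplasmic when Brd4 is added, so the supposed shift argues strongly against this concern.

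The molecule might also meet newly made Brd4 in the cytoplasm and be carried in with it. Brd4 spends most of its life on chromatin, so even E2 arriving this way would probably then be held there, but a fixed image cannot apportion entry and retention.

The effect to report is a sixfold increase in the mutant's nuclear-to-cytoplasmic ratio, from 0.5 to 3, with wild-type E2 shown alongside. Brd4 thus drives nuclear accumulation without E2's own localisation signal, which supports retention as the likely explanation. The figure does not mean six times more nuclear E2 or a sixfold longer residence time. Measuring retention separately from import would require a photobleaching or photoactivation assay of nuclear exit.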